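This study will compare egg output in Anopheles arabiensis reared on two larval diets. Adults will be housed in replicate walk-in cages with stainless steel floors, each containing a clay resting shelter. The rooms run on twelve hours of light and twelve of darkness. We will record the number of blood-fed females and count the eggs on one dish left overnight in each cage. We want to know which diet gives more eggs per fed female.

A dish count measures only the eggs that females lay in the dish. In large, dark cages with reflective floors, the related Anopheles gambiae often lays on the floor, probably because the metal resembles water and the dish is hard to find. Uncorrected counts could therefore confuse where eggs were laid with how many were laid. Dimly lighting the dish is the remedy in that species, but the evidence comes from one facility, so we will first validate it for ours.

1. Two to three days after feeding, we will clean the floors and mark patches of known area, both near the shelter and far from it.
2. Before dusk, we will place a 16 cm Petri dish beside each shelter, holding a soaked sponge covered with filter paper.
3. We will direct a cool, dim lamp at the dish throughout the night, limiting spill onto the steel. Room lighting will cycle normally, and the lamp's supply will bypass the timer.
4. Each morning, we will remove the dish, switch off the lamp, and count eggs on the paper and in the patches.
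5. Floor eggs will be estimated as patch eggs × floor area ÷ total patch area. The capture fraction will be dish eggs ÷ (dish eggs + floor eggs).
6. Because no brightness or colour is established, pilot collections will alternate between no lamp, the faintest light that picks out the dish, and a slightly brighter setting. We will adopt the dimmest setting with high capture for both diets. If none works, we will try a matte floor covering.
7. We will check hatching in about 200 eggs after three days against the colony's usual rate.

The diet comparison will use dish plus floor eggs per fed female, with the cage as the replicate. Capture fractions will be reported alongside it.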